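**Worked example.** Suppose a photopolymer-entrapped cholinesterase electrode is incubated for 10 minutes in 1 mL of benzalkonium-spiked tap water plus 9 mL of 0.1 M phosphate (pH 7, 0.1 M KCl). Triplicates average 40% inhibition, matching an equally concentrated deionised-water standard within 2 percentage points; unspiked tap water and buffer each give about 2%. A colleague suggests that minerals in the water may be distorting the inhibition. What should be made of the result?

The 40% inhibition can be attributed to benzalkonium, with no meaningful distortion from this tap water.

Tap water typically contains a few millimolar of dissolved minerals at most. Tenfold dilution leaves roughly tenths of a millimolar, against 90 mM each of phosphate and KCl, so the buffer sets the pH and ionic strength. If trace metals were inhibiting the enzyme, unspiked tap water would exceed the buffer blank, yet both give about 2%. If minerals were altering the response to benzalkonium, the spiked sample would depart from the deionised-water standard, yet they agree within 2 percentage points. The concentration can therefore be read from standards prepared the same way in deionised water.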